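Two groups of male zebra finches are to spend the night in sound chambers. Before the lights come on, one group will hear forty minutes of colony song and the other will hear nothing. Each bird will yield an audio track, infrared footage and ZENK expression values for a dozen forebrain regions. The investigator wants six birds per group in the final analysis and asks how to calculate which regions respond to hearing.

Begin with what produces the signal. Both hearing and movement induce ZENK, and the movement response can saturate, so a working model for one region is

log(expression) = a + bM + cP,

where M = log(1 + movements), and P is 1 for playback and 0 for silence. Subtracting group means gives

difference in mean log(expression) = c + bΔM.

We want c. However, song provokes hopping even in darkness, making ΔM positive, and b is positive in movement areas beside the song nuclei. A difference therefore appears there even when c is zero.

Regression separates these terms only if the groups overlap in movement. The direct solution is to bring M near its resting value in both. Count movements blind during the session and preceding hour, fix a cutoff from resting controls before examining tissue, and compare awake, nonsinging birds that pass. Analyze movers separately and report the exclusions.

Sample size follows. If a fraction p passes, testing N birds leaves Np, so N = 6/p. At one half, playback needs twelve. That fraction is weakly supported and could be lower, so estimate it in a pilot.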